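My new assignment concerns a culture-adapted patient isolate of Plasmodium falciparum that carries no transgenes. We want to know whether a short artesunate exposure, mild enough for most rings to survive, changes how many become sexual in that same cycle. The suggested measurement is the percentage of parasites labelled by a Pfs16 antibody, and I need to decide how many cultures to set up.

An early gametocyte marker can rise without a matching rise in gametocytes. Pfs16 does so within the treated cycle when NF54-10.3-Tom rings get subcurative dihydroartemisinin 1–6 hours after invasion. My isolate and drug are different, so I take that as a reason to check.

I need replicate treated and untreated cultures that can run for six days. After washout, I will record day-1 parasitaemia before schizont rupture and maintain 50 mM N-acetylglucosamine from that day. Separate staining aliquots will instead get 80 nM ML10 to prevent egress, from 30–35 hours after invasion until smearing at 48–53 hours.

I will then compare treated-to-control ratios for Pfs16, both per parasite and per red cell, with those for Giemsa gametocyte counts on days 4 and 6. Agreement would support the stain. A rise only per parasite would point to the denominator, while extra gametocytes only on day 6 would make a later smear worth trying first.

Until I see agreement, I will report conversion as 100 × day-4 gametocytaemia / day-1 parasitaemia, give gametocytaemia beside it, and regard extra staining alone as unconfirmed conversion.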